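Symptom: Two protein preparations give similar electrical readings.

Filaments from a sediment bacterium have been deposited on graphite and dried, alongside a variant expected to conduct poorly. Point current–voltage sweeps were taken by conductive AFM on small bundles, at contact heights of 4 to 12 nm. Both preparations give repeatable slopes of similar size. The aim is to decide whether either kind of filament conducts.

Likely cause: The instrument adds any current through the protein to any leakage between tip and graphite. Leakage can persist to about 20 nm, well past tunnelling distance, even in dry samples with stable curves. Similar slopes therefore need not mean that both proteins conduct. Reports are inconsistent, and certain setups pass almost nothing through 2–6 nm, so verify the range locally.

Remedy:

1. Deposit insulating and conducting standards, such as vaterite and gold particles, on graphite. Cover the bundles' heights and beyond.
2. Vacuum-dry overnight, then sweep in a dry atmosphere with unchanged tip type and settings.
3. Log h = z(tip in contact) − z(graphite) for every curve, and plot the zero-bias slope against h.
4. Mark the height beyond which the insulator reads as noise while gold still conducts strongly. Judge the filaments only beyond this mark.

If every bundle is too low: State that the current could not be separated from leakage. Seek thicker, continuous material, avoiding loose tangles whose poor contacts can hide conduction. A positive result there supports, without proving, conduction in single filaments.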